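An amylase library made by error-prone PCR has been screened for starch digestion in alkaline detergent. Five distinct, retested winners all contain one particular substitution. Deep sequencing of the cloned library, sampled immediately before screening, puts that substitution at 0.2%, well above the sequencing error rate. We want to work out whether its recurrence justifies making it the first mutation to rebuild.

Take the starting frequency from the library reads, which give f = 0.002. If the substitution is irrelevant to winning, each winner carries it with probability f. Multiplying across five gives f^5, or about 3 × 10^−14.

Recurrence deceives when a minor template variant spreads during library construction, pushing f, and hence f^5, toward one. Here f was measured after construction and is tiny, so sequencing individual unselected clones would add little.

The ordinary interpretation therefore holds, and the screen favored carriers. Rebuild this substitution first in a verified parent and measure its effect.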